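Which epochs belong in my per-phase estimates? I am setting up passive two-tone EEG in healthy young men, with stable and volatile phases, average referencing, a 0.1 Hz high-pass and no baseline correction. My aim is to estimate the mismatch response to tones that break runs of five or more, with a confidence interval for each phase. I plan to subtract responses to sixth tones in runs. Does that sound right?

Such sequences produce runs of many lengths, and keeping only long ones leaves few deviants. With your pipeline, that selection sometimes misses the general stable–volatile difference despite a clear overall mismatch. Testing that difference calls for a two-repetition minimum and standards matched on run length.

Your target, however, is the response to breaking a run of at least five. Changes after shorter runs fall outside your question. Keep the five-repetition rule, subtract the sixth-tone standards, and give each phase's estimate with its interval, just as you planned.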